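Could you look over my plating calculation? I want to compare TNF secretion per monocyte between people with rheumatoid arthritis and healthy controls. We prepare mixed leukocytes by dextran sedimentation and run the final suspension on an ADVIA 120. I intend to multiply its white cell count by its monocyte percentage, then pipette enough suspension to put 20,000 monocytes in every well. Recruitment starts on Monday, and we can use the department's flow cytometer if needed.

Change the source of your monocyte percentage before Monday. The ADVIA sorts cells by myeloperoxidase, which neutrophils release during even mild dextran processing. Some then register as monocytes. You would plate too few real monocytes and underestimate secretion per cell. Donors with more neutrophils could be affected more, creating or hiding a group difference.

First, save a count and differential from untouched blood as the donor's baseline. Keep isolation times uniform and spins few. Measure the final leukocyte concentration in the baso channel, whose nuclear measurements remain valid, and set aside the automated differential even if it raises no flags.

Next, determine the monocyte fraction by flow cytometry, using lineage markers such as CD45, CD14 and CD66b. A cytospin is too imprecise for this denominator. Calculate the volume per well as 20,000 divided by the product of the baso concentration and the flow fraction, and record that source.

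The size of the misclassification is not established, so compare flow and analyser percentages in your first donors to see it for yourself.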